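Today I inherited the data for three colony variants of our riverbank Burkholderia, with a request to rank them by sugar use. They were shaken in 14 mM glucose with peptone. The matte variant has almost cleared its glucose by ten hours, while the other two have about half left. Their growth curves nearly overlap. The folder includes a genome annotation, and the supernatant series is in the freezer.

Similar growth with such different glucose losses makes me suspect extracellular gluconate. Finding no glucose dehydrogenase in the annotation would not reassure me. Variants can leave different shares, sometimes most, of their glucose as gluconate for later use, so the matte one may simply have more waiting outside.

I will assay glucose, gluconate and any 2-ketogluconate across the series and in sterile medium, summing them as S in mM. My ranking will use 6 × [S(0) − S(t)], the mmol/L of sugar carbon consumed. Glucose alone gives me only upper bounds.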